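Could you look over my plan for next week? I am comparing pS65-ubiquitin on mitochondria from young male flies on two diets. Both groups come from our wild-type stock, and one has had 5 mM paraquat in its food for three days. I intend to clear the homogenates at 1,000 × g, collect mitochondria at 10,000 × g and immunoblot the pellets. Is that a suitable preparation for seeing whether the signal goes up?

Yes, go ahead with the pellets. Fractionation misleads when you measure basal pS65-ubiquitin in parkin-null flies, whose chronically damaged, swollen mitochondria seem to escape collection. That comparison needs whole-fly detergent lysate. Your animals are wild types given paraquat, and mitochondrial fractions capture that induced signal well.

Process both groups together in the cold, with protease and phosphatase inhibitors, using the spins you propose. Load equal protein and normalise to a total-protein stain. Treat one aliquot with the deubiquitinase USP2 to identify nonspecific bands, and expect little signal from the untreated group.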